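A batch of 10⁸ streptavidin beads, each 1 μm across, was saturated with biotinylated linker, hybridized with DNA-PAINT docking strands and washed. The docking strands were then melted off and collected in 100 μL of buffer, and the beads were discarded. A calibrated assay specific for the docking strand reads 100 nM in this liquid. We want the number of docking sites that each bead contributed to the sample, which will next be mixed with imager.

On intact beads prepared this way, imagers can find about a thousandfold fewer sites than nominal capacity, which calls for counting events and inverting a kinetic simulation. Here the strands have been released, so no bead surface restricts access, and the bulk measurement is appropriate.

A concentration C in volume V contains C × V × N_A molecules. Dividing by the bead count gives (10⁻⁷ mol/L × 10⁻⁴ L × 6.02 × 10²³ mol⁻¹)/10⁸, or about 6 × 10⁴ recovered sites per bead. Use 100 nM as the site concentration when planning the mixture.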